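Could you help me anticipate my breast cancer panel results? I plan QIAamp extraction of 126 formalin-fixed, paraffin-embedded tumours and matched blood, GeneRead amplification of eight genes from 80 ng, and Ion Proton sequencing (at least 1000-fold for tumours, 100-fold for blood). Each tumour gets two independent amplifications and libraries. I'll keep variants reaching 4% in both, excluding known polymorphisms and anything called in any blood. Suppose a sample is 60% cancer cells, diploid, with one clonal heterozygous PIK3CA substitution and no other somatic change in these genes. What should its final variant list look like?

Let's start with what the sequencer counts: amplified copies of whichever templates survived fixation. Every 100 cells contribute 200 PIK3CA alleles, of which 60 are mutant, so we expect 30% mutant reads, or about 300 at 1000-fold coverage.

What else could produce a variant read? Formalin-associated cytosine deamination gives C-to-T changes, and polymerases make mistakes. Our 80 ng holds roughly 24,000 haploid genomes. Even if only a few hundred copies of a target amplify, one damaged molecule contributes under 1%. Reaching 4% from a single lesion takes roughly 25 usable templates or fewer, and the same change must then recur in the independent amplification. That is a concern only for severely degraded blocks.

Ion Proton homopolymer errors can recur in both libraries, but they also arise in blood, and a call in any of 126 bloods removes them. Matched blood at 100-fold also readily removes private germline variants. If the tumour had no mutation, we would therefore expect some low-level calls in each library and an empty final list.

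For this sample, we should see exactly one variant, the PIK3CA substitution, at about 30% in both libraries.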